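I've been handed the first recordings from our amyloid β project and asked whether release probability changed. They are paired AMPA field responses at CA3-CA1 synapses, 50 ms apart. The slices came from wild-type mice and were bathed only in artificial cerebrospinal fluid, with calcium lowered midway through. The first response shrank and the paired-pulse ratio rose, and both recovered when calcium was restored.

Calling this inconclusive because of the project's name would discard a sound result. With amyloid exposure or overproduction, an unchanged ratio can't exclude altered release, and I'd want imaging. Receptor desensitization might explain such nulls, but that is unreplicated and labs' related findings are mixed, so I'd check locally.

These wild-type slices received no peptide, however, so the usual reading applies. I'll divide mean second slope by mean first slope and compare calcium conditions within slices. A reversible rise with a smaller first response supports reduced release probability, and I'll report that.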